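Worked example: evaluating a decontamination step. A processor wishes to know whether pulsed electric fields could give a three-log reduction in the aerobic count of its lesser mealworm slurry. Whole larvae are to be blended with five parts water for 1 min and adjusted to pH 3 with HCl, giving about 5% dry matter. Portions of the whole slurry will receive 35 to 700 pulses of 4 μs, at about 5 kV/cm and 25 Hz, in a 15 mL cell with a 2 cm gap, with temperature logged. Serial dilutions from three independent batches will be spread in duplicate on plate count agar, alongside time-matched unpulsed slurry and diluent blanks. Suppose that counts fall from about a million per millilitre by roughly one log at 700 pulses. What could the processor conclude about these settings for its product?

Let's imagine that we reject these settings wrongly, despite clean controls. Our plates would have to overstate survival a hundredfold, since we see about 100,000 per millilitre and need 1,000.

Could insect fragments shield microbes? They might, and unpulsed controls wouldn't reveal it. But those fragments belong to the product, so protected organisms are real survivors. Better killing in clarified liquid wouldn't change our answer for whole slurry.

Could we instead be sampling liquid that escaped the field, perhaps in a filling port? If a tenth escaped, we would see a one-log ceiling. That is unlikely in a properly filled batch cell with the liquid between the electrodes. Meanwhile, weak killing is quite plausible, because 5 kV/cm is low for bacteria, which typically need roughly 15–40 kV/cm, and any spores will resist it. Heating could contribute to the observed kill, as our temperature log will indicate, but cannot explain away the shortfall.

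We can conclude that these settings give only about 90% reduction beyond acidification alone, well short of the required 99.9%, in this diluted pH 3 slurry. The processor would need to test stronger fields or added heat, since this result doesn't rule out other pulsed-field treatments.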